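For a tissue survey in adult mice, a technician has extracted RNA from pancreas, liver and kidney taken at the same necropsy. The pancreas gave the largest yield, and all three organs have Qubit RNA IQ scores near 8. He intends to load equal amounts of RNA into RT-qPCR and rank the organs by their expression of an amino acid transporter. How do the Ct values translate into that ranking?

A quick ranking could put pancreas last simply because its RNA is broken. Measured template equals true abundance multiplied by the fraction surviving across the amplicon. Thus, with fractional primer efficiency E, a pancreatic delay of d cycles relative to liver gives

(1 + E)^d = abundance ratio × survival ratio,

with both ratios written as liver over pancreas. The delay reflects expression only when survival is similar, and pancreatic RNase makes that doubtful. A reference gene may decay differently, so it cannot guarantee a correction.

IQ cannot establish equal survival either, because badly fragmented RNA can score well. That warning rests on limited evidence from neonatal pig islets, where RNA from culture days 0 and 1 should be presumed degraded, at an RNA integrity number (RIN) around 2 to 3.

He should therefore measure RIN by electrophoresis, require similar values across organs, preferably at least 7, and recollect failures. IQ can stand alone only after it has tracked RIN and raw reference-gene Ct in his own pancreatic extracts, including severely degraded ones.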